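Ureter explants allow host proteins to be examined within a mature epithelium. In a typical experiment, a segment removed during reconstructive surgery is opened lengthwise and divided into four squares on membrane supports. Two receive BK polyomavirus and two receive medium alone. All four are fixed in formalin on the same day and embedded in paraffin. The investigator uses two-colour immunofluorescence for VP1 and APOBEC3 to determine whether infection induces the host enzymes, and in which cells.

Fix the squares at about day 21. Harvesting as soon as VP1 is abundant underestimates induction, because APOBEC3 accompanies late cell damage and extrusion and may be nearly absent even on day 14. Search several section levels for VP1-positive cells leaving an intact surface. Score their VP1-negative neighbours, which carry most of the signal, separately from infected and distant cells, comparing each with the controls. The timing is provisional, so confirm extrusion before accepting a negative. If both extrusion and APOBEC3 are missing, extend subsequent cultures while the controls remain healthy.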